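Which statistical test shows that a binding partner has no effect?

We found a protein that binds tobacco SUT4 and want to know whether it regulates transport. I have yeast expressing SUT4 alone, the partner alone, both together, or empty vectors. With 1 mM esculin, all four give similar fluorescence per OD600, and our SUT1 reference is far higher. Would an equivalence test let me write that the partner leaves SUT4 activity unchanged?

No test can support that yet. SUT4 alone gives no measurable uptake, so even complete inhibition by the partner would be invisible.

I would suspect the 1 mM esculin first. It is enough for your high-affinity reference, but can leave a working SUT4 with no signal above empty vector. The fraction of maximum rate is S/(Km + S). If Km were 8 mM, raising the substrate concentration S from 1 to 8 mM would take you from 11% to 50%. Establish a baseline with SUT4 alone as follows.

1. Prepare 8 mM esculin in 25 mM phosphate or citrate buffer at pH 5, plus dilutions to 4, 2 and 1 mM. Watch for precipitate, and avoid high calcium, which inhibits uptake.
2. At each concentration, suspend pelleted SUT4 cells and empty-vector cells separately in 200 µL. Shake for 60 minutes at 30 °C.
3. Collect the cells for five minutes at 1,300 × g and give them two 200 µL buffer washes. Measure emission at 454 nm with excitation at 367 nm, then normalize to OD600.
4. Pick a concentration at which SUT4 reliably exceeds its matched background. Only then tune the pH, remembering that more acid may hurt.
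5. Include 20 mM sucrose during uptake, with separate glucose and sorbitol controls. Sucrose should inhibit clearly more than either. A fall of around half is reasonable at 8 mM esculin, because the competitor is only in modest excess.
6. When those checks pass, rerun all four strains and do your statistics on the new data.

Support for these settings is thin, coming from potato SUT4, and findings differ among labs, so verify them with independent transformants. If SUT4 stays flat, it may not reach the plasma membrane or accept esculin. Assay radiolabelled sucrose before drawing conclusions about either protein.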